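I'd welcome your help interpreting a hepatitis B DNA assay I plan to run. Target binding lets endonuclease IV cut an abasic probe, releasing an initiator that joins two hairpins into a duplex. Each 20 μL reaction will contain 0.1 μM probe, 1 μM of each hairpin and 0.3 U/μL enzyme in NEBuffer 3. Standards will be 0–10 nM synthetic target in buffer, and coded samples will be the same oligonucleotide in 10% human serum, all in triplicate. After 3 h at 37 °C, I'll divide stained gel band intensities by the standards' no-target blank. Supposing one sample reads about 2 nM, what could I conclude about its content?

A calibration made with clean oligonucleotide in buffer relies on the DNA surviving, the enzyme working normally and the hairpins staying closed without initiator. The samples contain the identical short target, so extraction and strand accessibility are not at issue. Only the serum differs.

Serum nucleases could lower the signal during three hours with magnesium. However, the serum is at most 10%, the buffer's salt restrains DNase I, and micromolar hairpins greatly outnumber the target as substrates. Endonuclease IV is plentiful, and dilute serum changes the buffer little. Modest losses are plausible, but a severalfold error would require most of the target or activity to disappear early, which is unlikely in freshly prepared samples.

Serum could also raise background by cutting the probe or opening hairpins. Mimicking 2 nM target would require substantial release of functional initiator, whereas indiscriminate cutting tends to destroy it. A target-free serum lane and a known spike would quantify both biases.

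The sample most likely contains roughly 2 nM of the synthetic hepatitis B sequence, on the same dilution basis as the standards. This is an approximate measurement of spiked oligonucleotide and does not establish performance on viral DNA in patient serum.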